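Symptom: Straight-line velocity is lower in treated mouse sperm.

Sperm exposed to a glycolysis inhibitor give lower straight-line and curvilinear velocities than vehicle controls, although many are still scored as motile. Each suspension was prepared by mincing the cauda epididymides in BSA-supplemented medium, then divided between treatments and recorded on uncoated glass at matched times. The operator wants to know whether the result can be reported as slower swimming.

Most people would first check stage temperature and tracking settings, replay a few clips and then accept the result. That is the right course here.

A drop in straight-line velocity needs more suspicion when mouse sperm have been ejaculated, as in a uterine flush. Albumin fails to stop most such cells from tethering to glass by their heads, so a compound that alters adhesion can seem to alter swimming. Those samples require a nonstick surface verified with fresh ejaculated sperm. This preparation is epididymal and contains BSA, so few cells should attach and ordinary glass is adequate.

1. Confirm that both aliquots were held at 37°C and received the same solvent concentration.
2. Confirm that chamber depth, frame rate and motility thresholds matched.
3. Replay several recordings to see that the software follows individual heads correctly.
4. Calculate mean velocities for each aliquot and compare them as pairs within each male.

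If the difference holds, report that the inhibitor slows swimming under these conditions. No change of chamber is needed.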